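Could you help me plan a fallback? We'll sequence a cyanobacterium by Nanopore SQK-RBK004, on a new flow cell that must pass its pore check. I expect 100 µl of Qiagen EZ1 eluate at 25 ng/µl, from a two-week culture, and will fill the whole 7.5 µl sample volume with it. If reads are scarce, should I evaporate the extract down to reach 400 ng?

The pore check takes care of the usual suspect, a tired flow cell. Consider instead that evaporation concentrates every nonvolatile ingredient, including any that obstruct detection. In plasma mass spectrometry, some signals rise when most sodium is removed, probably because it was hindering ion formation.

Your transposase would already be working in undiluted elution buffer. Strengthening that could cost you both the library and the remaining extract.

Beyond 2 µl, EZ1 eluate reportedly impairs rapid preparations, possibly through its sodium azide, and I'd suspect the same with your organism. Ordinarily I would just dilute 2 µl, since about 125 ng can close a chromosome, but you would have only 50 ng. Exchange the buffer with 1× AMPure beads, mixing by flicking, and elute in about 20 µl of water. Requantify, then use up to 7.5 µl and check whether the yield recovers.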